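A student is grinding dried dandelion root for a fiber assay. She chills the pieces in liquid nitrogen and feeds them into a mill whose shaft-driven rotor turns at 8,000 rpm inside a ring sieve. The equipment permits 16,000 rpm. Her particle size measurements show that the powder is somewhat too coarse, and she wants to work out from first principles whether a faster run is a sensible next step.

Breakage depends on collision energy, approximately E = ½mv², for particle mass m and impact speed v. With a magnetically shuttled impactor, quicker reversals might truncate the stroke and lower v. That unproven mechanism would explain why intermediate rates can grind finest in those machines.

Her rotor, however, is fixed to a shaft. At radius r and rotation frequency f, its edge moves at v = 2πrf, so doubling f roughly quadruples E. No stroke exists to be interrupted. She should increase the speed within its rating, feed the cold root slowly, and remeasure.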